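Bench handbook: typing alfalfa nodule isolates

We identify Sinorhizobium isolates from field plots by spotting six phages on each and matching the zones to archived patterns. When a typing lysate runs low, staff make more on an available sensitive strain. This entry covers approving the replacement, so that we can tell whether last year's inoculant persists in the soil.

1. Use the original propagation strain whenever possible. Another producer can shift spot range severalfold, even from about 10% of isolates to 70%, making a persisting inoculant look like a newcomer.
2. If you must substitute, grow one purified plaque on both strains. An unchanged genome, CsCl banding and matching restriction-modification annotations cannot replace this comparison, because none reveals how the host has modified the phage DNA.
3. Spot both lysates on the archived panel at equal titre in triplicate, recording clear, turbid and absent zones. Checking titre alone misses changes in specificity.
4. Calculate Dice similarity as twice the shared positives divided by the sum of both lysates' positives. A value reproducibly below one means the archived patterns need redoing for that lysate.
5. Investigate differences by gradient purification, sequencing and passage through the opposite host. These test for soluble inhibitors, genetic changes or contaminants, and reversibility, respectively.
6. Write the producer on every tube and result. Evidence on the size of these shifts is limited, so no standard correction can convert one pattern into another.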